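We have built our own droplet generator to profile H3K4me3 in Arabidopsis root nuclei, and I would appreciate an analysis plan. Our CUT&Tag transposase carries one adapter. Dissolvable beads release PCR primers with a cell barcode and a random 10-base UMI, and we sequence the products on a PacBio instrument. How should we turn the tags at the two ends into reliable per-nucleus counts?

Plan for most dual-barcode reads to repeat one UMI. Your single adapter gives strands complementary ends, which probably form a brief hairpin so that the untagged end copies the tagged one. That depends on adapter design and should carry over to your organism and equipment. Rejecting matches as too improbable for chance would discard good molecules.

1. Pull out both tags, reverse-complement one, and resolve barcode errors using both copies. Quarantine pairs that cannot be reconciled.
2. Compare within-read UMI edit distances with distances after shuffling within nuclei. Look for a large excess near zero and a smaller peak resembling the shuffle. Cut between them, where few shuffled pairs qualify.
3. Merge matched UMIs, using base qualities to settle disagreements. Keep unmatched reads without merging, and keep single-barcode reads.
4. Verify that matched reads show varied UMIs and align once.
5. Count unique combinations of nucleus barcode and insertion coordinates.

The rough guide of 80% matching comes only from mammalian cells on one platform. Your primer concentration, fragment lengths and cycling may change it. If matches are scarce, examine orientation and extraction first.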